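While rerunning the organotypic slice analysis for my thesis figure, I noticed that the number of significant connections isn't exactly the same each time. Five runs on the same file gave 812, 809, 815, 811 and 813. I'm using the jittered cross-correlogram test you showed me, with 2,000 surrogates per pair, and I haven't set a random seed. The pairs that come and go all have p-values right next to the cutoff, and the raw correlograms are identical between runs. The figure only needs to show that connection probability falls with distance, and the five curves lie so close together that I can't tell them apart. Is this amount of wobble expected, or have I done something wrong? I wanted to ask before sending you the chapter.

Yes, that wobble is expected, and nothing here suggests a mistake. Each run draws different random surrogates, so the estimated p-values shift slightly and pairs right at the cutoff can land on either side. Your counts span six connections out of about 812, which is under 1%, and the distance curve is unaffected.

Set a seed so the figure can be reproduced, run it once more and use that result. Record the seed and the 2,000 surrogates in the methods. There's no need for more surrogates for this figure. You could add, "Across five unseeded runs, the number of significant connections ranged from 809 to 815, with no visible change in distance dependence." Then send the chapter over.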